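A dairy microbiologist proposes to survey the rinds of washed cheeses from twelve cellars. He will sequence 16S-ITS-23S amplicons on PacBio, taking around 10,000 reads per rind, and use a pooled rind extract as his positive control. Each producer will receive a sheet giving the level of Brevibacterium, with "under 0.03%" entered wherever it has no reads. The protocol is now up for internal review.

The arithmetic follows the 3/N rule, but the control cannot support it. A pooled extract has no known composition, and seeing Brevibacterium there doesn't show that it would be seen in every rind. With these long amplicons, a leading genus can be entirely missing from one profile and present in the next. The case for this is still narrow and labs have had conflicting results, so he should establish how his own method behaves.

He needs a defined mixture containing Brevibacterium, processed in duplicate from cells to final table. Comparing its reads with the known sequences before and after filtering, and inspecting the unassigned ones, will show where any loss occurs. A processing loss calls for a repair and another check. A gap in the raw reads calls for a different assay that detects the genus in that mixture.

Approve "under 0.03%" for the strains covered only if both replicates give all members near their expected levels. Until then, the sheets should say "not detected by this workflow", unless targeted qPCR supports a figure.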